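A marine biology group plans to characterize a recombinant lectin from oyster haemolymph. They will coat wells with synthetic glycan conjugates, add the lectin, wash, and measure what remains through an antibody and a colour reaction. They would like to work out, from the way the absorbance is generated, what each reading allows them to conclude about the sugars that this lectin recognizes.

Colour arises only when the conjugate coats the plastic, carries enough intact glycan, presents it accessibly, and holds the lectin through washing. A glycan-specific signal means that all these requirements were met. A blank means only that something failed, so it cannot single out non-recognition.

Changing the carrier gives coating, loading and presentation a second chance. Cooling addresses retention, because it often stabilizes weak protein-glycan interactions. Both matter with canine norovirus-like particles, which can bind a glycan on human serum albumin yet miss it on polyacrylamide and, in a few experiments, bind weakly at 4°C to glycans negative at 37°C. For an oyster lectin, there is no basis for presuming either carrier better or the two equivalent.

The procedure follows from this. Screen both carriers, and accept a one-carrier hit when unrelated glycans on that carrier are blank. Repeat negatives at 4°C. Corroborate the pattern on natural glycans, comparing glycosyltransferase-transfected cells with empty-vector controls. Then list each oyster lectin hit by conjugate and temperature, and each remaining blank as no binding detected under the stated conditions.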